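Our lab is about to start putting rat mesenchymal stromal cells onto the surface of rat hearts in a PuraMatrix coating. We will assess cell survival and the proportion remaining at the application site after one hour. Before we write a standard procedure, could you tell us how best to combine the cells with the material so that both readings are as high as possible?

Gently mix unneutralized peptide in sucrose with cells in Hanks' balanced salt solution, aiming for final concentrations of 0.8–1.0% peptide and 10% sucrose. Although the pH is 4–5, cells survive an hour as well as in saline, and the coating stays on.

Correcting the pH with NaOH raises death among rat fetal membrane stromal cells within ten minutes. Neutral gel that is also sonicated and centrifuged avoids that harm, but little remains on a beating heart after an hour. Make the acidic mixture your standard, prepared immediately before application.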